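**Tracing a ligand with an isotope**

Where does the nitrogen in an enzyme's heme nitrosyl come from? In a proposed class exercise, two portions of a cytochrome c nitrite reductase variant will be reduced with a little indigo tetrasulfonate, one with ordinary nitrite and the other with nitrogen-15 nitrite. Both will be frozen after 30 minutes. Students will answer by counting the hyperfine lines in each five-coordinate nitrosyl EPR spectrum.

Nitrogen-14 splits the signal into three lines and nitrogen-15 into two, regardless of how many sites are occupied. Brief reduction with limited dye can leave half or more of a variant's sites without nitrosyl, which is why work requiring full occupancy uses an NO donor and an additional hour. Counting lines requires only a usable spectrum, and the short preparation supplies one. An unlabeled donor would also introduce nitrogen-14. Prepare both tubes anaerobically, freeze them at 30 minutes, and compare the splittings.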